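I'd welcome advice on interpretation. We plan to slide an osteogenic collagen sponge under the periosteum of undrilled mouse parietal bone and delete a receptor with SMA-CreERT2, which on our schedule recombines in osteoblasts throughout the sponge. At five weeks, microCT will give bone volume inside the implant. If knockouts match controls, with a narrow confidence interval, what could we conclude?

A flat total can conceal parts that behave differently. In inflamed lungs, for instance, depleting one kind of dendritic cell can leave the count unchanged because another kind expands. Your design also resembles the drilled skull, where this driver misses most dural cells. Their surface provides around 60% of new bone, so losses elsewhere have to be traced site by site.

That masking requires untargeted bone inside the measurement. Your skull is intact, the dura lies on its far side, and you count only bone in an implant that is targeted throughout. Use the microCT result as it stands. You could conclude that deleting the receptor has little effect on the amount of implant bone at five weeks, within the limits of your interval.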